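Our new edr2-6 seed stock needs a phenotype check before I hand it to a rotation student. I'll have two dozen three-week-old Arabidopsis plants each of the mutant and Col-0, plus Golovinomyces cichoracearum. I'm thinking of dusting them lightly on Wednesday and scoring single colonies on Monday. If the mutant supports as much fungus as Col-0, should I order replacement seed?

Good edr2-6 seed can give exactly that result, because the mutant looks like wild type through day five after sparse inoculation. Its lesions only show around day seven at that dose.

Apply about 100 conidia/mm² to both genotypes together, and harvest the following Wednesday. Stain with trypan blue and count mature conidiophores per mm² of leaf, since colonies will run together. Choose fields randomly, keeping necrotic and bare ones. Expect the mutant to carry about one conidiophore for every five on Col-0, and judge the stock on that count.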